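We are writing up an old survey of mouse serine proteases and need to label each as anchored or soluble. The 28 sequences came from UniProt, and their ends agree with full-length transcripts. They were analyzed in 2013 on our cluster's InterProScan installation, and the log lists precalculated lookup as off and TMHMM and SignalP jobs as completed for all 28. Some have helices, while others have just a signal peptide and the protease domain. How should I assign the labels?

Ordinarily one calls a protein soluble when no anchor is reported, which goes wrong if the helix predictor was never run. That could happen on the InterProScan website around 2013, where exact UniProt matches apparently received stored results lacking the licensed tools. Your log rules this out, because lookup was off and both predictors finished on every sequence. You can read the output as it stands, with no residue changes or repeat runs.

Assign the labels by position. A C-terminal helix beyond the protease domain supports "predicted anchored". For a helix near the N-terminus, consult the SignalP result. If the helix coincides with a predicted cleaved signal peptide, do not count it as an anchor. If no cleavage is predicted, it may be a retained N-terminal anchor.

Label the proteins with only a signal peptide and a protease domain "predicted soluble". Your transcript comparison has already dealt with the possibility that truncation removed a tail. In the methods, give the software version and lookup setting, and state that the assignments are computational predictions.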